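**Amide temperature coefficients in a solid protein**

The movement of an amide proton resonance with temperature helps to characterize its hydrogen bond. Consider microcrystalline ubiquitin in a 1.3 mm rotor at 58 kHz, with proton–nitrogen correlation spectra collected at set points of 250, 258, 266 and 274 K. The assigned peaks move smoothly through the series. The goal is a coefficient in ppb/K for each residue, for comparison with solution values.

These data arise in a rotor that is warmed by friction while a gas stream cools it. The protein may be tens of kelvin above the set point, and the excess can shrink as the gas warms. Every coefficient therefore depends on a temperature change that the console does not measure.

Calibrating by KBr relaxation alone can conceal the problem. Near 300 K, a 2% error in T1 is worth about 4 K, and the relation is calibrated only from roughly 20 to 296 K. T1 may echo the set-point span yet exceed the real one by half, making all coefficients a third too small. It may also disagree with the shift of the same powder by about 10 K.

First, spin KBr at 58 kHz at all four set points, keeping the protein's gas flows. Collect both the ⁷⁹Br recovery curve and the peak position.

Second, obtain two temperatures in kelvin. Solve T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶ with T1 in seconds. Then evaluate T = T_ref − (δ − δ_ref)/0.025, using drift-corrected shifts in ppm and a slow-spinning anchor of known temperature.

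Third, and most importantly, add a proton thermometer. With internal DSS and an unambiguous water peak, use T ≈ 96.9(7.83 − δ). Failing that, spin sealed neat methanol under matching conditions and use T = 409.0 − 36.54Δ − 21.85Δ², where Δ is the distance between its two lines in ppm. This applies over about 180–330 K.

Fourth, judge absolute agreement and span agreement as separate questions. Fit against the proton scale if another method supports its span to about 1–2 K, without blending in an outlier.

Finally, publish your choice and the discrepancies. If every method disagrees, present coefficients on all scales, and label any T1-only span provisional.

Findings vary among laboratories, so make this comparison on your own instrument. Remember that a separate calibration rotor cannot reveal how much the pulses heat the protein.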